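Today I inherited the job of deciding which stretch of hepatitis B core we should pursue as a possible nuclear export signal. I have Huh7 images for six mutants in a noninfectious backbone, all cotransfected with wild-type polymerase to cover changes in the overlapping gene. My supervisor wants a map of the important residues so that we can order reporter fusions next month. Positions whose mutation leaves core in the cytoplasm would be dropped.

The map depends on those cytoplasmic calls being real. Added polymerase tends to keep core out of the nucleus, so reading straight from these images could make me discard residues with modest effects. I need the transfection records first.

First, I will check that polymerase plasmid was below one-fifth of the core plasmid by mass. If it was 1:3 or 1:1, I will redo the imaging. For total DNA T and ratio r, polymerase is T × r/(1 + r), so 2,400 ng gives a ceiling of 400 ng. I can begin with 300 ng plus 2,100 ng core for all constructs.

Second, I will test that choice, since the limit comes from one construct and the size of the bias is unknown. A mutant that collects in nuclei will get 0, 75, 150 and 300 ng polymerase, with constant core and empty vector to balance. If its nuclear share drops along the series, I will go lower for everything.

Third, I need our own wild-type baseline across several doses and times. Wild type can be quite nuclear at 24–48 hours and become cytoplasmic as it accumulates. Each comparison must share dose, time and antibody, with similar expression on a Western blot. I should also check whether our backbone makes large envelope protein, which can retain core too.

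Fourth, I will run each mutant alone, with low polymerase and, if we have one, with a core-deficient helper. I expect the strongest nuclear signal alone, and I will trust shifts that agree in direction.

Fifth, I will have the slides coded and classify about 500 core-positive cells per sample as mainly nuclear, mainly cytoplasmic or mixed, in three independent experiments.

Finally, I will confirm shifts by blotting fractions, remembering that this may miss small ones. No position gets dropped unless its mutant stays cytoplasmic without added polymerase. Then I can choose the reporter fragments.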